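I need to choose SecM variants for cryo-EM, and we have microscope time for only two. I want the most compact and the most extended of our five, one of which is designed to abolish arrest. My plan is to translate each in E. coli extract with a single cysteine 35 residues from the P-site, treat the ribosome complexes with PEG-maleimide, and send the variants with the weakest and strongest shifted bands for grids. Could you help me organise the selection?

Your cysteine at 35 lies where SecM labelling can rank chains backwards. Outside the tunnel, each construct levels off at its own plateau, which can be about a quarter labelled for an extended chain and nearly half for a compact one. Your weakest band could therefore send an extended chain to the microscope as the compact example. Flipping the ranking won't help, because some compact chains label weakly too.

I would select by where labelling drops, although that approach has had no formal comparison with single-site readings.

1. Truncate all five mRNAs at the arrest site without a stop codon, so that the non-arresting variant is held at the same place as the others.
2. Make single-cysteine versions of each at 45, 40, 35, 30, 25 and 20 residues from the P-site. Include known compact and extended references.
3. Isolate the complexes, label with 1 mM of 5 kDa PEG-maleimide for two hours on ice, and quench with 100 mM DTT for ten minutes. Calculate shifted signal divided by shifted plus unshifted signal.
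4. Run 45 and 40 first, together and in triplicate, with a cysteine-free control. Move further out if labelling is still rising. If everything is near background, fix the labelling before continuing.
5. If the plateaus agree well above background, you can rank on raw values near the exit, at 30 and 25. If they differ beyond replicate scatter, run all six positions.
6. Read each full profile inward, and find where it falls sharply below its own plateau and stays low. Half the plateau is a conventional first cut-off.

A drop further from the P-site means that more residues fit inside the tunnel. With unequal plateaus, make grids of the variant that drops furthest out as your compact sample, and the one that drops closest in as your extended sample.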